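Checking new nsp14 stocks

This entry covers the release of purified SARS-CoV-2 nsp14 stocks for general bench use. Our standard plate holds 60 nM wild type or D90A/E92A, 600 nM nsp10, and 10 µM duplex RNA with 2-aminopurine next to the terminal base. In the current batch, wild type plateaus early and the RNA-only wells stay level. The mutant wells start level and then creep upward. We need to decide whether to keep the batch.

The delayed rise fits slow, two-step excision. Labs disagree on whether this mutant is dead, so test before discarding it.

1. Use RNA alone as zero, because the mutant may cleave.
2. Assay separately purified nsp10 and each nsp14 alone, because comparable activity from one suggests contaminating RNase.
3. Mix them at matched concentrations and read well past the wild-type plateau. Activity requiring both supports intrinsic catalysis, without excluding wild-type carryover.
4. Cross-check by FRET or gel, since these can read flat for unknown reasons. Record conditions and detection limits.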